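Seeing soluble fluorescent proteins vanish from thawed brain sections, a hasty reader would conclude that no such label can outline a neuron there. Yet they probably just leak out. Fused to a protein that crosses the membrane several times, they stay visible even through ethanol and xylene.

Likewise, dissolving tissue with collagenase seems sure to hide collagen IV from mass spectrometry. It remains among the strongest signals, probably because its end domains resist the enzyme. In both cases, detection needs only one part to last.

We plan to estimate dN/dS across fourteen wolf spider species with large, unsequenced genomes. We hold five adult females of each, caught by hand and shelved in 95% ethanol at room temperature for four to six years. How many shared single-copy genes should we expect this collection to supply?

Here too, rough handling stands between specimen and measurement, and judging by the whole undervalues the remnants. Shelf storage corresponds to the solvents or enzyme, and overlapping RNA fragments to the lasting part, although their protection probably comes from dehydration. Budgeting for tens of genes could be a hundredfold too low.

Such spiders can yield a few thousand shared genes and about 90% recovery of BUSCO benchmark genes. The failure rate is unknown, so pilot before recollecting or turning to DNA.

1. Set aside vouchers and choose a few specimens, including the oldest.
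2. Blot each dry and grind it whole over liquid nitrogen.
3. Extract with 900 µl TRIzol and 8 µl glycogen, scaling up for large animals.
4. Amplify cDNA from the best extracts and sequence 250 bp paired ends.
5. Assemble, and count complete and fragmented BUSCOs separately.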